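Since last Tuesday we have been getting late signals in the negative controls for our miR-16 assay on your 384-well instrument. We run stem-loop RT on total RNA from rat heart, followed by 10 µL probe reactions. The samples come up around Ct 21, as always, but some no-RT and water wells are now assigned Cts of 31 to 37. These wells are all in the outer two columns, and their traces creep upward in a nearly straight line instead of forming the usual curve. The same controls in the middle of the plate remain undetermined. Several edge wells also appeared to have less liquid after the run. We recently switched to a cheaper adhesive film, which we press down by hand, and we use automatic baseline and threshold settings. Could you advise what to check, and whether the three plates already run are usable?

This looks like evaporation through a poor seal. As edge wells lose liquid, the probe concentrates and fluorescence drifts upward, which the automatic settings can mistake for amplification. Contamination would normally give sigmoidal curves and would not be confined to the edges.

Go back to the previous film, or an optical film specified for the instrument. Press it down firmly with an applicator, especially around the perimeter, and spin the plate. To confirm the cause, run a plate of no-template mix in edge and center wells with each film. If edge wells still lose volume with the old film, have the heated lid's pressure and temperature checked, and meanwhile keep samples out of the outer two columns and rows.

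The three plates are probably usable, at least in the interior. Inspect the raw multicomponent traces, where a rising passive reference such as ROX, if your mix has one, helps identify leaking wells. Reanalyze with a baseline of roughly cycles 3 to 15 and one manual threshold in the exponential phase, above the drift.

Keep wells with normal volume, normal curves and replicates within about 0.3 to 0.5 cycles, applying the same criteria to your reference assay. Exclude those that lost liquid, since their Cts may have shifted, and rerun from stored cDNA any samples left without good replicates.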